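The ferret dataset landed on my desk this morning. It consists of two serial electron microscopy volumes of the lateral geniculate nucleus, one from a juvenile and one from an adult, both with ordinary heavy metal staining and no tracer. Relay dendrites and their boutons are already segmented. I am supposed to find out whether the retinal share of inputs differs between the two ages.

My first thought is to filter for big boutons with pale mitochondria. That could also catch F2 boutons, though, since these interneuron dendritic terminals can match on both counts. If their abundance changes with age, I could mistake that for a retinal change.

I'll rate mitochondria through successive sections as pale, dark, ambiguous or absent, with no size cutoff. Boutons lacking them stay in my total, N, and I'll look at their axons.

The real work is searching every pale or ambiguous bouton for incoming synapses. If it both receives and sends, I'll call it F2. I'll trace the others, rejecting those from dendrites with presynaptic sites and accepting those from axons with consistently pale mitochondria (R). Unclear cases become U.

For each age, I'll report a putative share of R/N to (R+U)/N by branch order and dendrite type, plus the pale F2 count. That range won't cover variation between animals.

The evidence is thin, comes from mice and is mixed across labs. I need confirmed interneuron terminals scored blind in both volumes to see whether ferret has this problem.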